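A laboratory step acts on every group that can respond to it, whatever we intended. Take a maleimide dye, meant for one cysteine on a protein. If that cysteine is tied up in a disulfide, a long incubation puts the dye on amines. The protein glows and may even bind its partner, yet it is a different molecule from the one you designed.

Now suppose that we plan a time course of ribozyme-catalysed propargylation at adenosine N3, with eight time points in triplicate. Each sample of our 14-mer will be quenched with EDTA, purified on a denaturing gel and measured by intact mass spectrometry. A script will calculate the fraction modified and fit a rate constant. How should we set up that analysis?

Notice that the script must be told what the product is, and that our product has a workup to get through first. The long incubation gave the dye time for other chemistry, and purification does that for our alkylated base. Count only the expected +38 Da, and a good ribozyme will look nearly inactive.

You couldn't guess the outcome from the dye, so learn it: crude product reads +38, and gel-purified product reads +28. The ring probably opens, giving +56, and then loses a formyl group. But whereas misplaced dye must be prevented, this product can simply be counted, since each molecule records one propargylation and still carries a clickable alkyne.

So verify the 10 Da drop on one late sample, crude and purified, beside unmodified RNA. Then, cutting the modified and unmodified bands out together for every sample, have the script sum +28.03 with any +38.02 and +56.03, divide by that sum plus the unmodified signal, and fit those fractions.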